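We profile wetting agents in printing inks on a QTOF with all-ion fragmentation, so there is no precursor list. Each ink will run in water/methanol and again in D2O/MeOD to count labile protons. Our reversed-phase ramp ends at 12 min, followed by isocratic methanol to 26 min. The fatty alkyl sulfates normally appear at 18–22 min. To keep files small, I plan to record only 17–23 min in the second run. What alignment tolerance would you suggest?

Change the recording period first. With deuterated solvents, surfactants that have one polar head and a long tail can leave the methanol hold as much as 10 min or so early, gathering as narrow peaks around the ramp's end. Record from 10 min to at least 23 min, and allow matches across that whole span, since some late compounds do not shift. Examine 12–15 min first, and verify partners through accurate mass, fragments and consistent homologue movement. The effect has not been verified broadly, so measure it with an alkyl sulfate standard in both eluents before restricting alignment.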